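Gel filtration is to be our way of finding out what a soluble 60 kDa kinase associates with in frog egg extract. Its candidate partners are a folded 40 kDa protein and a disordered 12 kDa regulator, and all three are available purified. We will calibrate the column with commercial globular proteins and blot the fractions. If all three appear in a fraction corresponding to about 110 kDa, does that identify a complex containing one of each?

Begin with what is recorded. Elution volume reflects a particle's effective size in solution. Calibration converts that to mass only for particles that behave like the markers. A blot then pools every species in the fraction. Reading 60 + 40 + 12 = 112 as an identity thus assumes both ordinary movement and a single species.

Both assumptions fail for purified human SDHAF4, a small assembly factor, on 10% native gels. It moves a roughly 100 kDa complex to about 150 kDa and forms its own oligomers. Labs disagree on those positions, so test your system. Similar behavior on this column could make a pair look like a trio.

It follows that each candidate needs a measured position. Run each protein, several regulator concentrations and verified complexes under the extract's conditions, and probe all fractions. Then test binding by co-immunoprecipitation.

"What makes SDHAF4 do that, and do we need to know?"

Disorder and charge are both guesses. Standards reveal displacement whatever produces it, so run them and accept the assignment that elution and binding jointly support.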